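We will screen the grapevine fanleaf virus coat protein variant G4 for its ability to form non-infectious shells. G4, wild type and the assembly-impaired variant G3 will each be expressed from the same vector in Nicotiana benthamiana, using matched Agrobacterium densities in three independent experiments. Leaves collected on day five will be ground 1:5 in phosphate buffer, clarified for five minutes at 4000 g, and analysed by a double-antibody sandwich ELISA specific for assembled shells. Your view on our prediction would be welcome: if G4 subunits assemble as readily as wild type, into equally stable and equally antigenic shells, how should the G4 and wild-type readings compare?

I'm asking what could differ between these extracts once assembly, stability and antigenicity are equal. The first candidate is subunit supply, because the ELISA reports how much shell accumulates, and matched Agrobacterium densities do not guarantee matched protein synthesis. A severalfold drop in G4 production would look like poor assembly. However, these are closely related coding sequences with the same promoter and translation signals, in the same host and harvested on the same day. Coat protein alone does not replicate or spread, so differences in infectivity cannot amplify a small gap. I have no particular reason to expect a large difference in supply.

Next I consider whether extraction losses really cancel. Free shells about 30 nm across will barely sediment in five minutes at 4000 g. G4 would have to aggregate extensively or stick to debris much more than wild type to be selectively lost. A surface change could do that, but nothing given suggests it. Both also sit in the same leaf sap at the same dilution, so matrix effects should be shared.

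I would therefore expect G4 to read about the same as wild type, within ordinary infiltration variation, with both well above G3, which should be near background. I would compare them at dilutions within the assay's responsive range. If G4 came out unexpectedly low, I would blot for coat protein in the total extract, supernatant and pellet before attributing that to assembly.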